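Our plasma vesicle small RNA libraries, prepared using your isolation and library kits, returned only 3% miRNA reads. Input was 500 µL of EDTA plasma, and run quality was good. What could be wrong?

The likeliest cause is adapter dimers, because vesicles from 500 µL of plasma contain very little miRNA. Check trimmed read lengths and mapping to distinguish these possibilities:

1. Inserts under 15 nt suggest dimers or short fragments. Dilute the adapters two- to fourfold, gel-purify the library and use 1 to 4 mL of plasma.
2. A peak at 30 to 33 nt suggests Y RNA or tRNA fragments, which are normal in plasma. Tighten size selection or add blocking oligos.
3. Unmapped inserts suggest incorrect trimming or reagent background. Check adapter and UMI settings, and include an extraction blank.

Your data may still be usable, since 3% of 20 million reads is enough to profile abundant miRNAs. If the cause remains unclear, send us your library traces, mapping summary and lot numbers.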